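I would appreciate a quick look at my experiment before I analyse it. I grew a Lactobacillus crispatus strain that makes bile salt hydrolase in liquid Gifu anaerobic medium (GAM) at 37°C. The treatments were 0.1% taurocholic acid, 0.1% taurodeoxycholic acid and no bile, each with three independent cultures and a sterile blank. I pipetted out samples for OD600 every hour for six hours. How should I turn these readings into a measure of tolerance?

You can use the standard ratio to the control. The sampling problem to watch for in GAM arises with glycodeoxycholic acid, which at 0.1% can gradually solidify cultures and is better started at 0.05%. Your treatments contain only taurine conjugates. Taurodeoxycholic acid shares the deoxycholate core, but both it and taurocholic acid are usable at 0.1%, and hydrolase production alone is no reason to distrust the readings. There is no need to repeat the work at a lower dose.

Subtract the appropriate sterile blank from each measurement. For every replicate and hour, calculate 100 × treated OD600 / bile-free OD600. Plot the mean and spread against time, and show the underlying growth curves as well.

Values near 100% mean that turbidity kept pace with the control, while a downward trend means that the treated culture fell behind. Report this as relative turbidity at 0.1% of each salt. Slower growth is enough to lower the ratio, so add colony counts if you want to claim that either salt kills the strain.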